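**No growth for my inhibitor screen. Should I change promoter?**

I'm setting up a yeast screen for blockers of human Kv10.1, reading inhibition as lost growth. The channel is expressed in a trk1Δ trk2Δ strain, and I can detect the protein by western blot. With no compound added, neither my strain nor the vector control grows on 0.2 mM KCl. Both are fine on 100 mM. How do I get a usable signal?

Two flat curves arise when potassium is too scarce for either strain, which can happen with a working channel. Depolarisation-activated channels probably stay mostly shut in yeast. The related hERG needs about 5–10 mM.

Before recloning, grow both strains, washed, at 1, 2, 5, 7.5, 10, 15, 20 and 30 mM KCl. Screen just below where the vector starts growing, at the largest reproducible gap in growth rate. Even hERG gives mixed results across labs, and Kv10.1 may not rescue, so confirm that gap before adding compounds.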